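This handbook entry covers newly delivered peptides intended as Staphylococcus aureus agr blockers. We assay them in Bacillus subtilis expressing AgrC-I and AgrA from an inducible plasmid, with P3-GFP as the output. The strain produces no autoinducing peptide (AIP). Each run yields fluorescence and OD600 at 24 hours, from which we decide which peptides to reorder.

1. Include uninduced, induced vehicle and induced saturating AIP-I wells, because basal AgrA activity can compress the window to about twofold. If background is high, check an AgrA-only strain, adjust the inducer, and recheck growth and inhibition.
2. Run known inhibitors alone, including AIP-II and AIP-III. Expect AIP-II below vehicle but AIP-III at about 70% of the cognate response, although both inhibit natively.
3. Test each delivery alone and report (F_sample − F_vehicle)/(F_AIP-I − F_vehicle), where F is blank-corrected fluorescence per OD600. Retain negatives, which suggest inverse agonism.
4. Never reject a peptide before testing it against AIP-I. This matters most, because a useful blocker can look like an activator by itself. If it raises signal alone and lowers it in competition, record it as a partial agonist in Bacillus and keep it.
5. Rank by titration, since one dose can hide differences.
6. Confirm in an S. aureus reporter before reordering, since neither direction nor size is guaranteed to transfer.

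These expectations rest on few peptides, so repeat the controls whenever constructs, doses or timing change.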